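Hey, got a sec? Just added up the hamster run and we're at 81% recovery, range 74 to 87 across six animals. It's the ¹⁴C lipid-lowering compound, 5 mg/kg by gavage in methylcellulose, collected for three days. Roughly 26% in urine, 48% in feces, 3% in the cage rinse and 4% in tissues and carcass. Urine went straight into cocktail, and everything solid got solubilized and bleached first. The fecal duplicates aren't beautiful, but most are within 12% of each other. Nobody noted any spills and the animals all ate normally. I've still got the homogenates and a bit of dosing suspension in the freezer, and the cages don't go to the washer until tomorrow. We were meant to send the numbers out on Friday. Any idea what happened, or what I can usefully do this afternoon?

My best bet is undercounting in the feces. Solubilizer can leave label trapped in fibrous material, bleaching can drive off ¹⁴C, and leftover color quenches. Your duplicates hint at uneven sampling too, although scatter alone wouldn't make all six low.

Do the cages first, because that evidence disappears tomorrow. Hamster urine is concentrated and leaves deposits that a rinse can miss. Scrub the mesh, funnels and separators with warm water and detergent, loosen any scale with dilute acid, and follow with methanol or another good solvent for your compound. Count each cage's washes separately, and save food crumbs and stuck pellets.

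Next, rehomogenize the feces and combust triplicates of about 100 to 200 mg, starting with the hottest samples from your best and worst animals. Feces would have to read about 20% higher to get you to 90% overall. Without an oxidizer, digest much smaller portions, around 20 to 50 mg, and run blank feces spiked with compound before processing. Also add a known ¹⁴C standard to some existing vials, including urine. Poor recovery of that addition means a quench correction problem, while loss only from the processed spike implicates the preparation.

The other strong candidate is underdosing, since suspensions settle and compound stays in the syringe. Thaw and mix the remainder thoroughly, dissolve weighed aliquots in solvent and count them. Freezing can change a suspension, so trust this for concentration more than for homogeneity on the day. If there's enough, push a mock dose through the same type of syringe and needle, and check whether your calculation used nominal or measured doses.

While those count, look at the individual results. If low totals track low feces alone, suspect the fecal assay. If urine and feces fall together, suspect dosing. Check that gut contents and cheek pouches were included.

If nothing closes the gap, some label may have been exhaled as ¹⁴CO₂, which neither a ring label nor negligible exhalation in rats would rule out. Send Friday's numbers as provisional, with the actual 81% recovery, noting that air wasn't collected and any absorption estimate is a lower bound. To find out, plan a small repeat with weighed doses and expired air traps for all three days.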